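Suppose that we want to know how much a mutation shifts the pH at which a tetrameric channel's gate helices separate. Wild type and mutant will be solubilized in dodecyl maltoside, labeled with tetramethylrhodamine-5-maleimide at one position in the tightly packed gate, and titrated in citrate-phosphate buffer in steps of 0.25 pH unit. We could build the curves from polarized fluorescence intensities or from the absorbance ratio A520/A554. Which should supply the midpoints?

A midpoint belongs to whatever process generates the signal, and one of these signals combines two processes. Forming a stacked pair takes both proximity and freedom to rotate. When a structure relaxes, it trades one for the other, so the number of pairs need not follow separation in either direction or position along the titration.

The 520 nm band comes from such pairs. With this short-linked dye it can grow as the gate opens, probably because the closed bundle prevents alignment. Its midpoint can also lie about half a pH unit below that of gating. The evidence is limited to one site, so the offset cannot be assumed to cancel between proteins. A mutation that merely altered local flexibility might be credited with shifting the gate.

Take the midpoints from anisotropy, which rises as separation weakens energy transfer between the dyes. Label each protein at about 0.1 and 0.5 dye per subunit, and calculate r = (IVV − G·IVH)/(IVV + 2G·IVH), where G = IHV/IHH and the letters give the excitation and emission polarizer settings. Require nearly flat sparse curves and constant mean lifetimes. Then fit a sigmoid to each heavy-label curve and compare its midpoint with functional data. Fit the absorbance ratio separately, and present it as an empirical state marker.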